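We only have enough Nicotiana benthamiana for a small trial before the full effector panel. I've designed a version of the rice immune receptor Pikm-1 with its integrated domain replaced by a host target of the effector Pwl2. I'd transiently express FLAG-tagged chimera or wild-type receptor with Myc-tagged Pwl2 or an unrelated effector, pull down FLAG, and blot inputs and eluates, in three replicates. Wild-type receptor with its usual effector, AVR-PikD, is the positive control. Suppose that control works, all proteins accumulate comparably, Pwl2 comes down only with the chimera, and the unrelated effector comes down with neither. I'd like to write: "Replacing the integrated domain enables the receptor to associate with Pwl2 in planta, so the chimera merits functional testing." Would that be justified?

The proposed sentence claims an association that depends on the domain replacement and recommends further testing. Co-immunoprecipitation supports such a claim when the proteins accumulate, the bait is recovered, and the prey does not come down indiscriminately. Each condition needs to hold for the engineered receptor.

An altered integrated domain could destabilize Pikm-1 or make it autoactive, killing tissue before harvest. However, Pik-mediated cell death requires the helper Pikm-2, which is not among the constructs described, and comparable accumulation rules out protein loss as the explanation for the pattern.

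Pwl2 could stick to the beads, the tag or the rest of the receptor. All are shared with the wild-type sample, where Pwl2 is not recovered. That negative is meaningful because the same receptor brings down AVR-PikD, showing that it is captured and able to bind an effector.

The chimera could instead be misfolded and generally sticky, which the wild-type positive control would not reveal. Its failure to recover an equally abundant unrelated effector argues against this, and also excludes binding through the Myc tag.

The association could be bridged by a plant protein, or form partly during extraction. These possibilities would matter for a claim of direct binding or of interaction in a particular compartment. Here, "associate in planta" carries its ordinary meaning of recovery together from plant tissue expressing both proteins, and either possibility would leave the chimera worth testing.

Finally, binding need not trigger immunity, and overexpression in N. benthamiana need not predict behavior in rice. The sentence claims neither, leaving those questions to the functional work it proposes.

If the stated pattern holds across the three replicates, the conclusion is justified as written, and the trial should go ahead as designed.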